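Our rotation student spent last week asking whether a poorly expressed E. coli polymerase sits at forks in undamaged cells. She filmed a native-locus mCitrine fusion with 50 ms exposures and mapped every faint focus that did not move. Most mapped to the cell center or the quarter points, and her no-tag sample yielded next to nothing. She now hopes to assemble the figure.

Most people would first point to the clean blank and the fork-like map. Neither settles it, since unattached fluorophore can form motionless foci in those same places in roughly three cells out of ten. Reports conflict, so she must check locally by expressing mCitrine alone from the polymerase gene's transcription and translation signals. Binding requires the fusion to outscore this control repeatedly, and fork binding also requires that advantage to vanish when cells are not replicating. Replisome proteins with known copies per fork will tell her what a negative result could miss.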